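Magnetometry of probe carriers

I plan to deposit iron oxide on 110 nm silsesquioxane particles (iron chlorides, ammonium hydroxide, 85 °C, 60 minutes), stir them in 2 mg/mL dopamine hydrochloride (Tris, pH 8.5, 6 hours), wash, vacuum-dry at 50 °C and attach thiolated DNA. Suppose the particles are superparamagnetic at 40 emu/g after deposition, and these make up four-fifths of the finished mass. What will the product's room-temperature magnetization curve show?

Let's separate the height of the curve from its shape. The height is magnetic moment per gram of sample. Our 40 emu/g already includes the silsesquioxane, and those particles make up four-fifths of the product. Polydopamine and DNA contribute negligible moment, so we get 0.8 × 40, or 32 emu/g.

Could coating also damage the iron oxide? Catechols bind surface iron, and air can oxidize magnetite towards maghemite. But six hours at pH 8.5 is mild, dissolution is slow at that pH, and vacuum drying at 50 °C adds little oxidation. Even complete conversion to maghemite would cost only roughly 15–20% of the moment, and we expect much less. Seriously impairing collection would require losing a large share of the magnetic phase, which these conditions should not cause.

The shape depends on the individual iron oxide crystallites, whose moments fluctuate thermally. The 110 nm carrier does not make them one large magnetic domain. Drying may clump the carriers, but it will not fuse the crystallites at this temperature, and the coating tends to keep neighbouring carriers apart.

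We should therefore see a symmetrical S-shaped curve through the origin, with essentially no coercivity or remanence, levelling off near 32 emu/g, or slightly lower with some oxidation. It will look like the original curve scaled to about 80% of its height. The product remains superparamagnetic and should still collect readily with a permanent magnet.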